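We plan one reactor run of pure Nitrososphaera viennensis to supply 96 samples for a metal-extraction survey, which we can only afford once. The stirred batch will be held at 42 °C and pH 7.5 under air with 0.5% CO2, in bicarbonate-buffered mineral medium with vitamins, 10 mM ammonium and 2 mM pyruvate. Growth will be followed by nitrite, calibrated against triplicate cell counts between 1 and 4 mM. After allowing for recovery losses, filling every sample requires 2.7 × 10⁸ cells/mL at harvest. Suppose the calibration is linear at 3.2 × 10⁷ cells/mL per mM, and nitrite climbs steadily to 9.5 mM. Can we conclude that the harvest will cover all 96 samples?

Taken at face value, the calibration gives 9.5 × 3.2 × 10⁷ = 3.04 × 10⁸ cells/mL, about 13% above the requirement, with the threshold crossed at 8.4 mM nitrite. Recovery losses are already included, so the issue is whether the yield measured between 1 and 4 mM holds at higher concentrations.

Several possible problems can be set aside. Aeration can strip ammonia, but recovering 9.5 mM nitrite from 10 mM ammonium shows that little was lost. Ammonia oxidation produces acid, but the pH is controlled, and the gas supply replenishes inorganic carbon. Pyruvate, added to scavenge peroxide, could also feed heterotrophs and inflate the counts, but the culture is pure.

Nitrite itself is harder to dismiss. Besides serving as the readout, it accumulates as a potentially inhibitory product, reaching more than twice the highest calibrated concentration. It records energy metabolism, which can continue while division slows, whether because stressed cells spend more on maintenance or because a trace nutrient runs short. A steady rise offers little reassurance, since a constant population oxidizing ammonia at a constant rate would produce exactly that. Late attachment to the vessel would likewise remove harvestable cells without stopping nitrite production.

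The margin for such effects is small. At 4 mM, the culture contains 1.28 × 10⁸ cells/mL, so the remaining 5.5 mM must supply another 1.42 × 10⁸, or about 2.6 × 10⁷ per mM. A fall of roughly 20% in yield over that unmeasured interval would therefore erase the surplus. Such a fall is not certain, but triplicate counts at lower concentrations cannot exclude it.

Coverage of all 96 samples therefore cannot be concluded from nitrite, and a shortfall is a real risk. The harvest should be allocated only after direct counts of suspended cells near the endpoint, with the samples ranked beforehand so that a density below 2.7 × 10⁸ cells/mL costs only the least important ones.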